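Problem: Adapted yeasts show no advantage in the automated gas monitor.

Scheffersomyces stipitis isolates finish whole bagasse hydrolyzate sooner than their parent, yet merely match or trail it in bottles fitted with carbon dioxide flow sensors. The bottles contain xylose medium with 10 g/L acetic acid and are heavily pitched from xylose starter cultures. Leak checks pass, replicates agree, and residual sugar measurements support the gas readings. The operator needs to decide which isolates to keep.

Possible cause: Xylose starters supply cells that are already induced. Adaptation may instead have improved the changeover from glucose under acid stress, which these bottles never demand.

Remedy: Repeat with paired glucose and xylose starters for every isolate and the parent. Harvest before the sugar runs out, wash, and pitch equally densely. Log from inoculation, turn off automatic lag trimming, and verify xylose consumption per unit biomass. Rank each starter set separately. Reversal is only sparsely documented, but if it appears, use the glucose-grown order for whole hydrolyzate.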